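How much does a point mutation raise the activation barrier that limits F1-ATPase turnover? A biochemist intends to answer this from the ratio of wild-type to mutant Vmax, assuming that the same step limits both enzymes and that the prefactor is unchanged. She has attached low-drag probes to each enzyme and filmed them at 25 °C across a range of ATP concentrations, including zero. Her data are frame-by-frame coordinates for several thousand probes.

Begin with what the camera records. A probe orbiting at radius r and frequency v has the centered position

z(t) = x + iy = r exp(2πivt) + n(t),

where n is noise. A ring appears only when r comfortably exceeds the noise. Choosing rings therefore chooses wide orbits, which can exclude most rotors and favor slow ones. Extra drag is a plausible but unproven explanation. Scaling all speeds by a similar factor lowers Vmax while preserving Km and fit quality.

When r approaches the noise, the measured position falsely crosses the origin, and angle unwrapping loses turns. We need both a selection rule and a speed that avoid counting angles.

The Fourier transform supplies them. Rotation puts power at v on just one side of the spectrum, while nonrotational noise adds the same expected background N to both. Thus forward power is F = P + N and reverse power is R = N, where P is the rotation peak. On average, F − R = P, so

S = sum(F − R)/sum(F + R)

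measures the directional share of the power, and the peak's position gives v.

To apply this, take every track except pairs and those jumping between probes. Sum from the smaller of 10 Hz and 5% of typical speed, which excludes drift, to half the frame rate. The model assumes sustained one-way motion well below that upper limit. For pausing probes, therefore, fit a robust piecewise angle trend and isolate the longest segment above one-third of maximum speed. Obtain v as the center of a Gaussian fitted to its F − R. Start by requiring S ≥ 0.15 overall, S ≥ 0.2 in the segment, and a Gaussian share of at least 80% of the difference area.

Symmetry also provides a check. Plotted against apparent angular speed, S should scatter evenly about zero without ATP and extend one way with it. Tighten the criteria until controls almost never pass, and estimate false positives with mirrored criteria. Confirm that angle and spectrum agree for probes with at most 2% of points inside one-third of their radius, then compare those probes spectrally with the other rotors.

Finally, average by concentration, fit each Vmax, and calculate

ΔΔG‡ = (2.48 kJ/mol) ln(Vmax,wild-type/Vmax,mutant).

Underestimating one Vmax by a fifth shifts this by about 0.5 kJ/mol. Ring bias is too poorly characterized to assume that it cancels, so check each enzyme separately.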